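A mutant viral RNA that copies itself normally in one host's cells seems to have lost nothing important. Yet sequencing can reveal that wildtype copies have taken over within days. Conversely, a harmless edit to a bacterial defense system can look disabling when cloning returns copies broken elsewhere, possibly because working ones harm the host. In both cases, propagation substitutes something else for the thing being tested.

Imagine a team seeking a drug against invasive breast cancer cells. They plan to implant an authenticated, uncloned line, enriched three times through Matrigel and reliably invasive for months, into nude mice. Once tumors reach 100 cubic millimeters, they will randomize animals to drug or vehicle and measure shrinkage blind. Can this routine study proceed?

Establishing those tumors is another round of propagation. Parental-like cells could take over as the wildtype RNA does, so that shrinkage gets reported as activity against invasive cells that had vanished before dosing. Cloners can switch to a host known to preserve their construct, but no such host is established here.

The plan needs a census. Even a durably invasive line can harbor enough parental-like cells to generate nearly all its tumors and metastases. The team should find a distinguishing marker, such as DNA content, and confirm it by copy-number profiling. They should compare the selected cells' share of the inoculum with their share of each lesion, including vehicle tumors and some collected before dosing. A claim about killing invasive cells requires that those cells were there to be treated.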